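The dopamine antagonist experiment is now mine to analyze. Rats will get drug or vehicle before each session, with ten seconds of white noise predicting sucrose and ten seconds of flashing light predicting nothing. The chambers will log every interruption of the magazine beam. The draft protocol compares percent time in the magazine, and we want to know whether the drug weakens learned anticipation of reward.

Percent time can't carry this question alone. Even without a drug, some rats distinguish the cues by how often or how soon they enter, with barely any difference in time. Others show it in time and not entries. My first job is therefore to extract entries, percent time and latency on every trial, and compare noise with light in each. That means more tests, and no automatic winner if they conflict.

For a supplementary summary, I can reverse latency by subtracting it from ten seconds, z-score the three measures within each rat, and take that rat's first principal component, oriented so that higher means more responding. This picks up learners that a single measure misses.

It will be tempting to call a drug effect that survives in the component a learning deficit, and one that disappears a change in response style. The component has not been shown to make that distinction. I'll amend the protocol to report all three measures and add an independent, drug-free test of whether the rats will work for the noise over the light.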